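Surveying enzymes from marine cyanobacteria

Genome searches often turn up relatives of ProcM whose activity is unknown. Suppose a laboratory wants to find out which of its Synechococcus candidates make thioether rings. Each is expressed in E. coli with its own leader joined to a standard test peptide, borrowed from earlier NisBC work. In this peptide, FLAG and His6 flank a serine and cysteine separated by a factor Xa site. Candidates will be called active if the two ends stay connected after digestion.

The detail that matters is the FLAG tag beside the intended ring. Every candidate must accept this dense patch of charge as part of its substrate. NisBC can do so, but ProcM can fail despite its tolerance of varied natural cores. A survey using this peptide alone may therefore discard working enzymes.

Build a second peptide for each candidate, replacing FLAG with the more neutral HA, and inspect the linkers for other charged stretches. Capture both versions through His6 and detect the opposite tag. Divide the digested signal by the mock-digested signal and multiply by 100. Compare this percent resistance with that of enzyme-free controls and of alanine mutants at each ring position.

A candidate that exceeds background with either tag deserves further study. One that fails with both should be tried on its natural precursor, checking for losses of 18 Da and then confirming rings by fragmentation.

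Support for HA is narrow even for ProcM, and its relatives may tolerate FLAG. Only the paired test settles the choice for each enzyme.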